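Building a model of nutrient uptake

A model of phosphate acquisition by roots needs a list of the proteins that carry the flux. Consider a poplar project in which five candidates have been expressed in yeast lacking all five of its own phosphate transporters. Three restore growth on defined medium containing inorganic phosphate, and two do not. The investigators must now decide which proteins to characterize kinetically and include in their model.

Excluding the two nongrowers risks omitting real carriers, since slow uptake may be insufficient to support colonies. Before fixing the list, preculture the strains with 1 mM glycerol-3-phosphate, which supplies phosphorus independently of the deleted transporters. Wash, starve, and spot them on parallel phosphate series, from zero to 10 mM, with and without the same supplement. Any candidate showing a phosphate-dependent advantage over the empty vector on the same plate merits radiotracer kinetics. Those measurements also check the supplemented assay, whose record is short. A role in roots requires separate evidence from the plant.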